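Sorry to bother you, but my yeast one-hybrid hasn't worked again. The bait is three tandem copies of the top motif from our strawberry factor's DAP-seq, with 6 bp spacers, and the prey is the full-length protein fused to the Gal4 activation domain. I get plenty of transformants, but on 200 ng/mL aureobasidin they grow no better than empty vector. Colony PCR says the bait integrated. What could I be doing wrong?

My best bet is that the bait lacks the site your factor really needs. A top DAP-seq motif can be just half of a dimer site, and tandem copies with 6 bp spacers may have the wrong orientation or spacing. First, though, check what the empty vector does. If both strains grow well at 200 ng/mL, background is masking any interaction. If neither grows, the selection may simply be too harsh.

These are the causes I would consider:

- The bait geometry or flanks may be wrong. Check your strongest peaks for a preferred spacing and orientation between motifs. Then rebuild with two or three copies of a natural 30 to 50 bp summit fragment, alongside a version with the motif mutated. Keep the natural flanks even if you find no motif pairs, because in some tightly spaced dimer sites one half no longer resembles the motif.
- The aureobasidin dose may not suit this bait. Use the lowest concentration that suppresses empty vector. If background persists at 1,000 ng/mL, a yeast factor is probably activating the bait, and you need a different fragment.
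- The fusion may be poorly expressed or repressive. Confirm the reading frame and blot for the tag, which is HA in pGADT7. Plant repression domains can counteract Gal4 activation, so try the DNA-binding domain with any dimerization region retained.
- The bait may have lost a repeat. Colony PCR can miss such a small deletion, so sequence the product.

The quickest test is to spot matched tenfold dilutions of prey and empty-vector strains on medium lacking leucine with 0, 50, 100, 200, 500 and 1,000 ng/mL aureobasidin. Include the p53 control pair if you have it, and read after three to five days at 30 °C. Keep the inoculum light, because dense spots grow through the drug. If a dose separates prey from empty vector, use it. If only the control works, do the blot and rebuild the bait.

Should a natural fragment also fail with an expressed prey, switch to EMSA for direct binding and a dual-luciferase assay in Nicotiana benthamiana for regulation.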